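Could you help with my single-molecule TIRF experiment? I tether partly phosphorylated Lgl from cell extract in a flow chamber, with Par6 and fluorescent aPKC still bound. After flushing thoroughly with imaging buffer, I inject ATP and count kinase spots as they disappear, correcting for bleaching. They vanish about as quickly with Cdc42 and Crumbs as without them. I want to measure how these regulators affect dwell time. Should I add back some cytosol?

Try ADP before cytosol. Flushing can strip ADP from the stalled kinase, so incoming ATP bypasses the slow exchange your regulators are thought to accelerate.

Incubate the chamber with 10 µM ADP and 10 mM MgCl₂, long enough that ATP-only dwell times stop increasing. Switch directly to 100 µM ATP with or without regulators, keeping ADP and magnesium constant. Include unloaded, buffer-only and regulator-only chambers. Look for longer dwell times after loading that regulators shorten again. The evidence comes from bead assays, so these controls must establish the effect on your surface.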